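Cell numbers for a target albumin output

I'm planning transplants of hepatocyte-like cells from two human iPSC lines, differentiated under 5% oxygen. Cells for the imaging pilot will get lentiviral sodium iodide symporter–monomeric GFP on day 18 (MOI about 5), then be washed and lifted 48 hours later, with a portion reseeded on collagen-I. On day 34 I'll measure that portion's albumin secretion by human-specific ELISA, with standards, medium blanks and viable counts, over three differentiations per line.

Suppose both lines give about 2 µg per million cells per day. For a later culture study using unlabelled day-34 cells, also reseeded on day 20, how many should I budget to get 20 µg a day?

We are using labelled cells to predict unlabelled ones, so let's list what differs. Both are lifted on day 20, reseeded and measured on day 34. Provided we keep the collagen, density, medium and oxygen the same, any effect of replating is already in our rate. The ELISA is human-specific and blanked, and we divide by viable cells.

That leaves the virus and reporter, whose effects would not cancel. Could they disturb maturation? They could, but to make us budget twice the cells needed, they would have to halve secretion. An MOI of about 5 is moderate, day-18 cells are already committed to the hepatic lineage, and there are 16 days for acute stress to fade. Neither the symporter nor monomeric GFP has an obvious route to suppressing albumin. Any effect is likely to be smaller than the variation between differentiations, and a mild penalty would leave our unlabelled cultures slightly ahead.

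So we divide 20 µg per day by 2 µg per million cells per day and budget about 10 million viable day-34 cells for either line. That is the number present at assay, so we scale up the day-20 seeding using the recovery seen in the pilot.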